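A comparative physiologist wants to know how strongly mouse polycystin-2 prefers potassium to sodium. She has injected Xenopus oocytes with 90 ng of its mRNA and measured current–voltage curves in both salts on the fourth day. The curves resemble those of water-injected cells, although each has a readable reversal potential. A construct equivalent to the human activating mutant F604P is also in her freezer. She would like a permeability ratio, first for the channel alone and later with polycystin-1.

A ratio calculated now would describe the oocyte's background, and calling the channel inactive would be equally premature. Both errors follow from how the signal is composed:

I(V,t) = N(t)·Pₒ(V)·i(V) + I_background(V,t).

Here N counts surface channels, Pₒ is open probability and i is single-channel current. The measured reversal potential approaches the channel's own only when channel conductance dominates.

One could raise Pₒ by mutation, but that assumes nothing else changes. Polycystin-1 bearing an immunoglobulin kappa signal peptide roughly doubles wild-type current, yet reduces inward current through F604P, so the assumption fails.

That leaves N, which depends on dose and time. Wild-type polycystin-2 at 90 ng can be undetectable through day 5 and measurable on day 7. Slow surface accumulation would explain this, though it is unproven. The procedure follows term by term.

1. To enlarge the channel term, keep the 90 ng dose and wait seven days, injecting spares. This schedule rests on one laboratory's continuously shaken cultures, so check the mouse construct at 30, 60, 90 and 120 ng on days 5 and 7.
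2. To avoid shrinking that term, omit added calcium from the buffered 100 mM NaCl bath.
3. To sample V, step from a −50 mV holding potential to voltages between −100 and +100 mV, 20 mV apart, reading each after 400 ms.
4. Because background also depends on t, subtract currents from equally old water-injected cells in each solution.
5. Because heavy injection can itself cause leak, verify that a 1:1 addition of mRNA equivalent to the dominant-negative D643K suppresses the extra current. Alone, it should leave background unaltered.
6. Replace NaCl with 100 mM KCl and find both corrected reversal potentials. The Goldman–Hodgkin–Katz equation then gives P_K/P_Na = exp[F(E_K − E_Na)/RT], where RT/F is about 25 mV.

Expect a ratio modestly above one. It describes the overexpressed channel and may differ in native membranes.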